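A Gag pellet band does not establish normal particle assembly

HIV-1 Gag lacking the capsid N-terminal domain, expressed alone in HEK293T cells, gives a Coomassie-visible band after the supernatant is filtered and pelleted through sucrose. Yet sections of the producer cells show large, dense membrane patches and no recognizable virus-like particles (VLPs). Pelleting reports only that Gag leaves cells in sedimentable form, so the band makes the domain look dispensable despite severely abnormal assembly.

Before calling a Gag domain dispensable, examine producer cells by thin-section electron microscopy, even when release looks normal. Fix cells 48 hours after transfection in 2.5% glutaraldehyde and view 60–80 nm sections at 50,000× magnification. Full-length Gag forms spheres about 100 nm across.

For any mutant whose particles are unconfirmed, compare the pellet blot with cell sections from the same transfection, alongside full-length Gag and empty vector. If the band comes with spherical buds and free particles, accept that the mutant forms VLPs. If it comes with only patches while full-length Gag shows spheres, report release of pelletable Gag with abnormal assembly. If full-length Gag shows no spheres, repeat the experiment. This comparison detects the mismatch without identifying its cause.

What carries the pelleted Gag is unknown. One untested explanation is that aggregated Gag is shed on membrane fragments. Alternatively, the mutant may bud irregular particles that cell sections miss. Before claiming that no particles are released, also image mutant and full-length Gag pellets, resuspended without detergent. Irregular Gag-lined vesicles would leave the cause open, because either budding or resealing of fragments could produce them.

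The mismatch is established for this one deletion in this cell line. Bands and images agree for several other Gag mutants, but a new one may differ. Practical experience with proviral clones, some of it based on bands alone, is that Gag lacking the same domain assembles and buds. Either expression context or assay could explain the difference, so limit your conclusion to your system.

Pelleting alone is enough to measure sedimentable Gag or compare yields of constructs already shown to form normal particles. An absent band also shows poor release of normal-sized particles, provided the mutant is well expressed and the positive control works. To claim that a mutant forms VLPs, image it first.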